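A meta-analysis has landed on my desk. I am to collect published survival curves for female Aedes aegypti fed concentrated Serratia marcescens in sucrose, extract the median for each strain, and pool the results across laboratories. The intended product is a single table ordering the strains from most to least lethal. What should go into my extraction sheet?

Besides strain and dose, I need a column saying whether the mosquitoes had anything else to drink. Separate water lengthens survival in this assay, by several days with a virulent wild type and by roughly two weeks with one attenuated mutant. If I pool across setups, a difference in husbandry could enter my table as a difference between bacteria.

A fixed correction for water will not work, since the gain varies with strain. Expressing each mutant relative to its parent will not solve it either, because that gap itself moves.

I will code each curve as water provided, suspension only or not stated, and ask authors about the last category. The most useful sources will be any that ran every group, sucrose controls included, both ways. The effect is only firmly known for one isolate and its mutant, so those sources are how I can judge its reach. Where they are missing, I will recommend that experiment.

I will deliver two tables, one per setup, and list curves with unknown water access outside both.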